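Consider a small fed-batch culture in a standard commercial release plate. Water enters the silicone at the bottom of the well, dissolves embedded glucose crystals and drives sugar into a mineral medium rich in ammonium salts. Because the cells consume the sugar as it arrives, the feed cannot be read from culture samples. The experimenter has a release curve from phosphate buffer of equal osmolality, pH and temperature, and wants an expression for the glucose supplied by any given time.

Only the medium contains ammonium, and that changes the slope.

An initial burst, m0, followed by steady release at rate v gives mass m = v × t + m0 at time t. Osmosis alone would predict equal slopes in both liquids. However, ammonium lowers measurable delivery, possibly through glucose reacting inside the matrix. Above roughly 20 mM, the effect levels off at v(medium) ≈ v(buffer)/2.

The buffer therefore overpredicts feeding about twofold. Since one high-release silicone barely responds to ammonium, that factor is not universal. Fit both parameters using your own plate and actual medium, without cells.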